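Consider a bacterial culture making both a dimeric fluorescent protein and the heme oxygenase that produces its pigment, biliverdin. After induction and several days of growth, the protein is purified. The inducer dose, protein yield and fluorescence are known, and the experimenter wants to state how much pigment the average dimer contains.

Suppose the cells make P chains, each with one site, and supply B attachable biliverdin molecules. The loaded fraction f cannot exceed the smaller of 1 and B/P. Nothing here fixes f at one half, as assuming one pigment per dimer would. Fluorescence follows the loaded amount, fP, and so cannot alone reveal f.

If induction raises P more than B, occupancy falls. This supply explanation is an inference, but it suggests comparing your usual dose with one tenth of it. For smURFP, provisionally expect f near 0.2 at 0.02% arabinose and approaching 0.9 at 0.002%.

To check, use denaturing LC-MS, which separates the dimer into intact chains while preserving covalent attachment. Empty chains appear at mass M and loaded chains near M + 583 Da. Sum over both elutions and deconvolute to obtain intensities A and H. With a shared response factor k, A = k(1 − f) and H = kf. Hence f = H/(A + H), and a dimer averages 2f pigments.

Incubating weakly induced protein with tenfold excess biliverdin lifts the supply limit, bringing 2f close to two.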